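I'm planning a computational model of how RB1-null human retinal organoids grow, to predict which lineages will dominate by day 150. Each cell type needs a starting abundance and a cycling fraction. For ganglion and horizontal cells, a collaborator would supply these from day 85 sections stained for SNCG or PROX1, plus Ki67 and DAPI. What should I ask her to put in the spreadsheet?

Ask for one row per cell, including a cone marker stained on that same section. Dividing cone precursors in these organoids express SNCG and PROX1, so your model would otherwise credit their growth to neurons whose sequenced share actually falls.

She can try RXRγ, an unproven correction, provided it labels the tumor-like cells and spares control ganglion and horizontal cells. CRX and OTX2 are alternatives.

Estimate abundance and cycling fraction for candidate neurons from the lineage-positive, cone-negative rows only. Put the cone-positive rows in a separate compartment with its own parameters.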